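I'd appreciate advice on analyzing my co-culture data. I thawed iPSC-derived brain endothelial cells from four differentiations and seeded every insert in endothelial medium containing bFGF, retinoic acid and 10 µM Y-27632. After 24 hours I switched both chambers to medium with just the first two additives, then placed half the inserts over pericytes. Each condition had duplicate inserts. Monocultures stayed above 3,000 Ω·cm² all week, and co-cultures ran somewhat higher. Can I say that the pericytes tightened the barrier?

The usual first move is a paired comparison of co-culture against monoculture, and that is right for your data. It becomes misleading when the endothelial cells are replated without ROCK inhibitor. Plating stress can then cost the control about half its resistance, and pericytes appear to induce a barrier simply by repairing it. Your seeding medium supplied Y-27632 to every insert for the first day, and your controls stayed high, so go ahead.

1. Subtract the blank resistance from each reading and multiply by membrane area.
2. Average the duplicates, leaving one value per condition, day and differentiation.
3. Report absolute peaks, and plot each time course divided by its own differentiation's monoculture peak.
4. Calculate the four paired differences in peak TEER. Their 95% confidence interval is the mean ± 3.18 × their standard deviation / 2.

An interval above zero supports saying that pericytes increased paracellular tightness in this line. An interval spanning zero leaves a small gain unresolved. You do not need extra plating controls for either conclusion.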